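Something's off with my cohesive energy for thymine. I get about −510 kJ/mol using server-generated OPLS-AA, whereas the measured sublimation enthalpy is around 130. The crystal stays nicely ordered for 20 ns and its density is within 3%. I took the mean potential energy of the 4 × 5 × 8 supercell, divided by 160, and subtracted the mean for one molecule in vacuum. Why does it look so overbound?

You appear to have divided by the number of unit cells instead of the number of molecules. A 4 × 5 × 8 supercell contains 160 cells, and the usual anhydrous thymine structure has four molecules per cell, giving 640. That fits a result about four times too large from a crystal that otherwise behaves well.

1. Confirm the count from your topology, or divide the total number of atoms by 15. You should find 9,600 atoms for 640 molecules.
2. Recalculate from the raw averages, dividing the crystal energy by the true count and then subtracting the vacuum energy. Don't simply divide −510 by four, however appealing −128 looks, because the vacuum term was already per molecule. With 640 molecules, the corrected value is −127.5 kJ/mol minus three quarters of your vacuum energy.
3. Convert to a sublimation enthalpy by reversing the sign and adding RT, about 2.5 kJ/mol at 300 K. The familiar 2RT correction is for static lattice energies, whereas your averages already include thermal motion.

Landing within 10 to 20 kJ/mol of experiment would be reasonable for server-generated parameters, and you wouldn't need to rerun anything.

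If the count really is 160, or the corrected value is still far off, check the vacuum reference next. Thymine's intramolecular electrostatic energy can be large, and it only cancels if both runs use identical charges, 1-4 scaling and constraints. Compare the bonded and 1-4 terms per molecule between phases. They should be close for such a rigid molecule, so a gap of tens of kJ/mol points to mismatched inputs.

Should you need to repeat the vacuum run, use the crystal's topology at the same temperature for a few nanoseconds, with no periodic interactions and all intramolecular distances inside the cutoff. Choose a Langevin thermostat, since global thermostats can sample a lone molecule poorly.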